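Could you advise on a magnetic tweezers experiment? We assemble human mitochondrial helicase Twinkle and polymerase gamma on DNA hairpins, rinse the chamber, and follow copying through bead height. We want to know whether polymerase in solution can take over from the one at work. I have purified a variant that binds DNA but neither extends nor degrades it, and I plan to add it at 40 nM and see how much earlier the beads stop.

They might stop later. Your variant could bind and stabilize Twinkle while leaving the working polymerase in place. Measure uninterrupted runs with no free polymerase, 40 nM active enzyme and 40 nM variant. Shorter runs with variant than with active enzyme suggest exchange, whereas similar gains with both suggest stabilization. Check that by adding the variant to Twinkle alone and looking for longer unwinding. Claim displacement only if runs fall below the rinsed baseline, since filling a vacancy cannot shorten a run that has already ended. Higher concentrations need their own test.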